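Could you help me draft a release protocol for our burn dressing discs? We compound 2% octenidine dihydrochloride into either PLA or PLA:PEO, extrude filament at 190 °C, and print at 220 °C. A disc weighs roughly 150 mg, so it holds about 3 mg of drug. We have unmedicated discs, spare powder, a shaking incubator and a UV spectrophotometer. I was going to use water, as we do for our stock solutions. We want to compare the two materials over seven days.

Use 2 wt% Tween 20 as your primary medium, and size the test around the heated drug. Exposure to about 220 °C can make octenidine poorly soluble in water although it still kills bacteria. Both materials might release next to nothing in water even if one could empty almost completely in surfactant.

1. Hold spare powder at 190 °C for your extrusion time, then at 220 °C for about five minutes.
2. Mix 20 g Tween 20 with 980 g water. Shake an excess of the treated powder in it at 37 °C until the concentration levels off, remove the solids, and assay the liquid to obtain the solubility, S.
3. Choose a volume of at least 3 × drug load / S. For 3 mg, 20 mL suffices if S is at least 0.45 mg/mL.
4. Measure drug content in spare discs. Shake weighed test discs at 37 °C and 100 rpm, with separate sets in Tween, water and simulated wound fluid.
5. Withdraw 1 mL at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours, replacing it with warm medium.
6. Read at 280 nm. The media can absorb there, so prepare standards in each and run your unmedicated discs as blanks.
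7. Calculate the fraction released as (CₙV + vΣCᵢ)/M. Here Cₙ is the current concentration, V the vessel volume, v the sample volume, ΣCᵢ the sum of earlier concentrations and M the measured drug content.
8. Extract the used discs to account for the remainder.

High release in Tween with little in water suggests the medium was limiting. Low release in both, with the drug recovered from the disc, suggests polymer retention. Treat the Tween figure as what can come out, since a burn will probably receive less.

This advice rests on slender evidence. Loss of HCl is only a proposed cause, and Tween may also wet the polymer, so compare your powder's water solubility before and after heating.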